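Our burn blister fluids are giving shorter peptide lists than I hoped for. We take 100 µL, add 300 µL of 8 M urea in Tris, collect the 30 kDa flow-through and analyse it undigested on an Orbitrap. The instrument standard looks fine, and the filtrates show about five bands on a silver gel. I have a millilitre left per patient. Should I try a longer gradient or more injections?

Spend the next sample on the buffer. Thin gels together with short lists are typical of urea-only filtration, and extra instrument time cannot retrieve peptides that never entered the vial.

From one patient's fluid, make your usual mixture, a second containing 0.05% RapiGest, and a third containing 0.1% trifluoroacetic acid, both as final concentrations. The additives must go in ahead of the filter. They probably loosen binding to large proteins or the membrane, though that explanation is untested.

Allow 30 minutes at room temperature, then centrifuge for 30 minutes at 14,000 g in rinsed regenerated cellulose units. Follow with 100 µL of extraction buffer and combine the flow-throughs. Compare equal gel loads and keep your present gradient, so that only extraction varies.

Expect more bands and identifications with an additive, but measure the gain yourself, as the supporting evidence is limited. Rank the conditions by distinct peptides, because parent protein totals may barely move. Once the buffer is settled, repeated preparations and injections become worthwhile.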